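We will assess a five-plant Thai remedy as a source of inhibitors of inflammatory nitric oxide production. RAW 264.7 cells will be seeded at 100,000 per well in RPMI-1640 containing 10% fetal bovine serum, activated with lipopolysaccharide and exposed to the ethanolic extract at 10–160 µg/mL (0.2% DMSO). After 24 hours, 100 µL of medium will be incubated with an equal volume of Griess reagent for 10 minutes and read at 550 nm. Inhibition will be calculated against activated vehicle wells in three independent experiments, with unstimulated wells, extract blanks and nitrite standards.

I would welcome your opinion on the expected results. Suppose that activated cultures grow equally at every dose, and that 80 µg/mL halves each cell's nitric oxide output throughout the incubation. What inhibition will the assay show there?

The Griess reaction was developed for nitrite in clear water samples. Using it to measure nitric oxide assumes that a steady fraction of the gas ends up as nitrite, that nothing else contributes colour, and that the sample does not disrupt dye formation. Macrophage medium meets these conditions reasonably well. Some nitric oxide becomes nitrate or escapes, but similar proportional losses cancel in the comparison with vehicle wells. The nitrate already in RPMI is not detected, because there is no reduction step.

A plant extract is less like clear water. Its pigments may absorb at 550 nm, which the extract blanks correct. Its phenolics or other reductants could also scavenge nitric oxide or compete for nitrite after acidification, which blanks would not reveal. To raise apparent inhibition from 50% to 60%, they would have to remove a fifth of the remaining signal. At 80 µg/mL, a crude extract supplies roughly tens of micromolar phenolics, whereas the reagent supplies sulfanilamide at tens of millimolar, strongly favouring the intended reaction. Some scavenging during culture is possible, but nothing given suggests a large loss, particularly with serum binding many of these compounds. Spiking nitrite into medium containing extract would check recovery at the detection step.

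Toxicity can also imitate inhibition, since fewer living macrophages make less nitrite. It would require appreciably fewer cells in the treated wells, however, and the cultures are stated to grow equally. With the same number of cells each producing half as much throughout, cumulative output is halved.

The assay should therefore show about 50% inhibition at 80 µg/mL, placing the IC50 near that concentration. As a rough illustration, activated wells at 40 µM nitrite over a background of 2 µM would fall to about 21 µM. This gives 50% after background subtraction and about 48% without it.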